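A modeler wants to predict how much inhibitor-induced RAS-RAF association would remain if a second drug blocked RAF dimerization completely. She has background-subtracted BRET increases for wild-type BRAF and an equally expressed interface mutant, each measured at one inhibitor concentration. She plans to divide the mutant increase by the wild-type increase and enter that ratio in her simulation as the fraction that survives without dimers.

Consider how each signal arises. In the simplest approximation, the increase is S = A × D/(D + K), where A is the response at full occupancy, D is free inhibitor and K is its apparent dissociation constant. Dividing mutant (m) by wild type (w) gives

Sm/Sw = (Am/Aw) × (D + Kw)/(D + Km).

Her simulation needs Am/Aw. The measured ratio equals it only when affinities match or both proteins are saturated. Yet interface mutations can raise K several-fold, depending on the compound. If Km = 5Kw, the second factor approaches one fifth at low doses, even when dimers contribute nothing.

She must therefore measure this inhibitor's affinity for both purified proteins, for example by tracer displacement with Ki = IC50/(1 + [tracer]/Kd), using each protein's tracer Kd. These values guide dosing but cannot correct cellular signals. She should titrate to confirmed cellular saturation and compare raw amplitudes. Finally, Am represents a dimer-free response only if mutant dimers are absent at those doses. Otherwise, her parameter remains undetermined.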